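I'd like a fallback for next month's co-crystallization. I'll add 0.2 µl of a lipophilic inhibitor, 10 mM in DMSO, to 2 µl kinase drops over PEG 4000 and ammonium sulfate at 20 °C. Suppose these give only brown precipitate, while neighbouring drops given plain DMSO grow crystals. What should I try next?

A bad protein batch would be the first suspect, but crystals next door would clear it. Look instead at the transfer of a fat-soluble compound into water. Once its solvent is thinned out, such a compound can far exceed its solubility. Yours would be near 0.9 mM in salt solution, so the precipitate could be inhibitor, and rescreening reservoirs might just waste kinase.

Repeat the drop without protein. Precipitate there points to the inhibitor, which can spoil crystal growth however well it dissolves in DMSO. Change the vehicle before lowering the dose, since less ligand can cost occupancy. Take dry compound to 10 mM in 25% Cremophor EL, 24.5% ethanol, 40% PEG 400 and 5 mM Tris-HCl pH 8.0, and again add 0.2 µl per drop. This can restore growth, probably through micelles, though it is unproven for your pair. Include a vehicle-only drop to see whether the kinase tolerates it.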